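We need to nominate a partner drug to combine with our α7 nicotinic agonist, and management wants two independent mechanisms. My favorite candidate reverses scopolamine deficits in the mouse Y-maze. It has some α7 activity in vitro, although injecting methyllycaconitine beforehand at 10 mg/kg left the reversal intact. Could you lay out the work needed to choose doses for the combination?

Start by establishing that you really have two mechanisms. Methyllycaconitine penetrates the brain poorly, and more than 80% of α7 receptors may have remained available. Some agonists need less than a fifth of them, so both drugs could be acting through α7.

First, find a blocker dose that fills nearly all brain sites. Expect roughly 98% from 10 mg/kg subcutaneous NS-6740, but verify this, since the evidence is slim and findings vary across laboratories. Treat about four mice per dose, plus vehicle controls, and collect forebrain at the time you would run the maze.

Incubate homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract the binding that remains in excess methyllycaconitine. Occupancy is the percentage of specific binding lost relative to vehicle. Vary the incubation time to catch dissociation.

Next, test that blocker against a low effective dose of your candidate. Check that it spares the candidate's other targets, leaves alternation and arm entries alone, and blocks your established agonist.

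If the reversal disappears, reconsider the partner. If it persists, proceed to combination dosing, ideally after confirmation in α7 knockouts.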